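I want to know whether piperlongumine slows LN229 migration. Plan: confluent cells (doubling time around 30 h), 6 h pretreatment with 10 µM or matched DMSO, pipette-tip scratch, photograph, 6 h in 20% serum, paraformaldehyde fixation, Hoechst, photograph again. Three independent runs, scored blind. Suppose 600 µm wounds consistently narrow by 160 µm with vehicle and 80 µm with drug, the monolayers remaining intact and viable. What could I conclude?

You could conclude that 10 µM piperlongumine slows LN229 migration under these conditions, roughly halving the rate of wound closure. Vehicle wounds close by about 27% and treated wounds by about 13%. Each edge therefore advances at about 13 µm per hour with vehicle and 7 µm per hour with drug.

Division also helps fill a scratch, so could the drug simply be stopping proliferation? The timing makes that a poor explanation. With a 30 h doubling time, six hours adds only about 15% more cells, and probably fewer in a confluent layer. Even complete arrest by the drug would remove only that small increase, spread across the whole monolayer, with little of it at the wound edge. Closure over such a short period comes mainly from cells spreading and crawling into the gap, and lost divisions are very unlikely to account for a twofold difference. You do not need a mitomycin C arm to interpret this result.

The intact, viable monolayers argue against cell death or detachment holding the wound open. Matched DMSO accounts for the solvent, both groups receive the same serum stimulus, and blind scoring protects the measurements from bias.

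Report the closure for each of the three runs, using the run as the unit of replication, and describe the result as an approximately 50% reduction in migration over six hours following a six-hour pretreatment.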